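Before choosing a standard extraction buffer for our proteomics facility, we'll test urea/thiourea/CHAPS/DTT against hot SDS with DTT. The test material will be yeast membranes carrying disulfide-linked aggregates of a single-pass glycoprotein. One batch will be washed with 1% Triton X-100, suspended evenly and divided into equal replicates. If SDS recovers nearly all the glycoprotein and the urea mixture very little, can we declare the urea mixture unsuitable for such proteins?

Unequal input is the first objection you'd hear, but replicates from one even suspension answer it. What they all share, though, is a pretreatment that extracts lipid from around an anchored aggregate. This can change the material under test, making it coarser and harder to solubilise, probably as transmembrane regions adhere in the absence of a membrane. You would be ranking solvents on something your wash had made, and might reject a perfectly good focusing buffer.

So no, that verdict would apply only to washed samples. Triton-enlarged yeast aggregates need SDS or guanidine with reductant, while the same proteins from untreated membranes can dissolve virtually completely in the urea mixture. Run your comparison on fresh membranes that are unwashed or rinsed in plain lysis buffer. Add the complete mixture of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT directly, allow an hour's mixing at room temperature, and score recovery after a 45-minute spin at 16,000 × g.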